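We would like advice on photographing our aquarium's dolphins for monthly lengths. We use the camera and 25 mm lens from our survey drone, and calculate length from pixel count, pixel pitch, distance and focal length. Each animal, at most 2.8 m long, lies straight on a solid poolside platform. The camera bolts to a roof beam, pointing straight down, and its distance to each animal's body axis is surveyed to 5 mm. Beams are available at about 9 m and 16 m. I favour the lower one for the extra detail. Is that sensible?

Yes, use the lower beam. Extra height pays off when a drone takes its scale from a laser over water, where tilt and false readings can leave the distance uncertain by 0.3–0.4 m. That error becomes a large percentage at short range. Your camera is bolted in place and the distance is surveyed to 5 mm, which is only about 0.06% of 9 m. There is very little distance error to dilute, so you can choose for clear landmarks in the usual way.

First confirm that the whole animal fits comfortably in the frame. Calibrate the lens at the working focus, lock that focus, and use the pixel pitch for your recording mode. Photograph a measured pole at the level of the body axis to verify the scale.

Then mark the rostrum tip and fluke notch, and calculate length as pixel count × pixel pitch × distance / focal length. Have each dolphin settle on the platform several times so that your repeats include differences in posture, and report their mean and standard deviation. Survey the distance again whenever you remount the camera.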